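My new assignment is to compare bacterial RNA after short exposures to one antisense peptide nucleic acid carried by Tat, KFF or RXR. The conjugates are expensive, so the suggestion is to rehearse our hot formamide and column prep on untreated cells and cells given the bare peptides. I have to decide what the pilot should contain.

A rehearsal with bare peptides could pass and still mislead me. It is assembled Tat-PNA that makes 23S and 16S shift strongly after hot formamide, cleanup notwithstanding, while Tat itself and the other conjugates can look fine. So I must spend some of every conjugate on the pilot. I will divide each treated culture between formamide and mild lysozyme lysis, hold the columns constant, and run both beside untreated RNA on a denaturing gel. I expect lysozyme to preserve band positions, but the evidence covers one Salmonella strain, so my gel decides.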